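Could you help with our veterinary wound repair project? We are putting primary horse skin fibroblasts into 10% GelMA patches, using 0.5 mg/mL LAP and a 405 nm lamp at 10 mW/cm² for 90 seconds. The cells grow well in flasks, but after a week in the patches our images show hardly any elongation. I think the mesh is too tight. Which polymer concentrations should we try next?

Hold the polymer concentration steady until you know the cells are alive. Pancreatic stellate cells can be killed by less LAP and light than you use, apparently through radical damage, and a looser mesh would not prevent that. Whether horse fibroblasts share this weakness needs testing.

Start with live/dead staining of a patch. If many are dead, set up gel-free wells with nothing, LAP only, light only, and both. Damage confined to the last group implicates the photochemistry.

The main change I would then make is to incubate the cells in 5 mM pH-neutral N-acetylcysteine for two hours at 37 °C before lifting them. Higher concentrations can protect less well. Give three PBS rinses, resuspend in your precursor and cure without delay. Keep the antioxidant out of the precursor, where it can interfere with setting.

Your dose is 10 × 90 = 900 mJ/cm². Try 660 mJ/cm² with 0.1 mg/mL LAP if the patches stay firm enough. Cast untreated cells alongside, expect some death in both groups, and judge survival and spreading at one week.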